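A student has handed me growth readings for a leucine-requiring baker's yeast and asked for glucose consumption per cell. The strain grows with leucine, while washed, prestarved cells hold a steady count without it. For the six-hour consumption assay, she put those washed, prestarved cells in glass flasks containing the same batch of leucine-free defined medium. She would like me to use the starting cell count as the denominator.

Could the population have grown? That becomes a concern when an auxotroph moves into an animal or a complex medium, where traces of its missing nutrient may support division. These cells stayed in the very medium in which their count held steady, with no new source of leucine. Her control therefore matches the assay, and finding the minimum leucine requirement would add nothing. I will divide the glucose consumed by the starting cell number and by six hours, then report the mean and spread across flasks.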